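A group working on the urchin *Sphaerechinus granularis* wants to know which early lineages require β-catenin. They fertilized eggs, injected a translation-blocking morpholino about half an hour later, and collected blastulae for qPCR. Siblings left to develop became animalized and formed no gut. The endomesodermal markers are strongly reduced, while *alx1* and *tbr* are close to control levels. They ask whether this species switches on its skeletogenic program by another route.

Consider where the protein comes from. Suppose that fertilization starts a burst of β-catenin translation, as in *Paracentrotus lividus*, and that the morpholino stops production at time T. Existing protein is spared, so with simple decay and half-life h, the amount left at time t is:

P(t) = P(T) × 2^(−(t − T)/h)

Taking h as roughly 100 minutes, a micromere estimate for tagged protein in another urchin, about a fifth remains four hours later. That remnant could activate a gene. Unchanged expression therefore fits both independence and dependence on early protein.

To distinguish them, minimize P(T) by blocking before fertilization. In *P. lividus*, this abolishes skeletogenic expression, whereas 20 minutes of translation permits roughly control levels. Both treatments animalize embryos, so appearance cannot decide the matter.

1. Inject unfertilized eggs, then fertilize them. Compare them with controls and siblings blocked later. This step matters most.
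2. To vary T, inject eggs with morpholino paired to a complementary photocleavable oligonucleotide. Release it with 365 nm light before fertilization, minutes afterward, and at intervals through blastula stages.
3. Confirm that the earliest release matches plain morpholino and silences a target-site reporter. Include irradiated uninjected and unirradiated injected controls.
4. Sample late and mesenchyme blastulae to separate activation from maintenance.
5. Measure skeletogenic genes alongside *foxA* and *gcm*, whose fall by more than twofold indicates an active morpholino.
6. Add *tbr* in situ hybridization, since normal totals can conceal abnormal patterns.

A gene lost only with the earliest block depends on β-catenin. The smallest T giving normal expression is an upper bound on the production time it needs.

The equation is illustrative, because endogenous protein persistence is unmeasured here. The 20-minute figure rests on sparsely replicated photorelease in one species, so calibrate your own with step 2.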